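Subtracting a control removes everything that the control does, including any effect resembling the treatment's.

Some fluorescent sensors report tension by how long they glow. Cutting off one anchor should give a force-free reference, but in living tissue this version can glow longer than the complete one, possibly because its shape changes. A pulled sensor then seems to be under negative tension.

Similarly, when bacteria are built to capture non-infectious particles by a viral envelope protein, particles without it serve as blanks. These can cling by another route, probably involving sugars, and subtracting them makes capture look weak. Both references were made by disabling something, and neither reliably reads zero.

**Exercise**

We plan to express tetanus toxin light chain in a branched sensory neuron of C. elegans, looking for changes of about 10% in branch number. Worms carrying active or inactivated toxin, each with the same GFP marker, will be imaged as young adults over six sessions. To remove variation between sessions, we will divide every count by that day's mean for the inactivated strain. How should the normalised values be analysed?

**Solution**

Examine the denominator first. Like the clipped sensor and the bare particle, the inactivated strain is neutral only by assumption. Dividing by it sets it to 1 every day, whatever it does. If it gained 4% and the active strain 10%, we would report about 6%, and no later statistics could recover the rest.

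The Drosophila counterpart, IMPTNT-V, can itself alter branching slightly and may retain activity. That justifies a check in worms, without predicting its outcome. Image a marker-only strain of the same background in all six sessions. Analyse the raw counts with session as a blocking factor, and report each toxin strain against marker-only and against the other. Treat the inactivated strain as neutral only if its confidence interval against marker-only excludes shifts that would matter beside 10%.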